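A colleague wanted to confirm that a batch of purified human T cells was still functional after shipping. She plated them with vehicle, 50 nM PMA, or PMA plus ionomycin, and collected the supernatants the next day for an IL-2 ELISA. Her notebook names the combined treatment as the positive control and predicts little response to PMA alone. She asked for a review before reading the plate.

The customary assumption is that T cells need both drugs. Its flaw appears when it is extended to early NF-κB measurements, where PMA alone shifts essentially all T cells within 30 minutes. Her assay measures secreted IL-2, however, and strong IL-2 production does require the calcium signal that ionomycin provides. Her prediction and control are therefore sound. She should read concentrations from the standard curve and judge the batch by comparing the combined treatment with vehicle. Little IL-2 after PMA alone would be normal.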